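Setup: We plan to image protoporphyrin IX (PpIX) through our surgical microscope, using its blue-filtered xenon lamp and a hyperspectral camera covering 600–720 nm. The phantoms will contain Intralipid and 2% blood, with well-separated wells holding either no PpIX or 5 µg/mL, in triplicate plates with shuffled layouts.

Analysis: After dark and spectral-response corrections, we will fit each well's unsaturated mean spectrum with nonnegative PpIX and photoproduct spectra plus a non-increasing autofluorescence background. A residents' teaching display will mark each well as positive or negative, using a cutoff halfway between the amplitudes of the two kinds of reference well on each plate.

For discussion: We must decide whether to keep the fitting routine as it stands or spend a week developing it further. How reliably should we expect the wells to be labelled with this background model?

Blood is the main reason to question our background model. Haemoglobin absorbs much more strongly at 600 nm than at 640 nm, so autofluorescence that falls with wavelength at its source can emerge from the phantom with a rising section. A non-increasing curve cannot follow that rise, and the fit may assign some of it to PpIX, whose main peak is near 635 nm. Any red light leaking through the lamp filter could do something similar. We should therefore expect that blank wells may return a small positive amplitude.

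Whether that changes a label depends on how we set the cutoff. All our wells contain the same blood and Intralipid, so the false contribution should be similar in the test blanks and the reference blanks. Our threshold sits halfway between the measured negative and positive references on each plate, which means a shared offset moves the threshold along with the wells. To be mislabelled, a well would have to depart from its reference by half the gap between zero and 5 µg/mL. That concentration should give a strong, distinctive peak even with 2% blood, and we have no intermediate concentrations near the boundary.

The other candidates look weak as well. Saturation is excluded, the wells are separated enough to limit spillover, and averaging over each well reduces noise. Uneven illumination or bleaching would have to roughly halve a positive well's signal relative to its reference, which is unlikely with ordinary framing and brief exposures. Shuffled layouts should expose a positional effect that large, and the photoproduct term accommodates modest spectral changes from bleaching.

The background constraint would matter much more if we were estimating concentrations, detecting faint fluorescence or comparing tissues with different blood content. Here we are showing residents two widely separated classes in a uniform mixture, and a better background would probably shift the amplitudes a little while leaving the labels as they were.

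We should expect all or very nearly all wells to be labelled correctly, and we can be quite confident of that for these phantoms. We should keep the routine as it stands and go ahead without the extra week.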